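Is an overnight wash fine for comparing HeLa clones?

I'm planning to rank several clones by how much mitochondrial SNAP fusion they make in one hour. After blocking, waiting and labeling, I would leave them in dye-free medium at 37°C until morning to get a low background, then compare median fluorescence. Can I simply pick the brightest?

Measure an aliquot right after washing, checking it against tag-negative and freshly blocked cells. By morning, brightness could reflect degradation as well as production. In activated mouse CD8+ T cells, autophagy can erase new OMP25-SNAP Oregon Green signal from a subset in about two hours, which is reason to check your clones.

Follow other aliquots through the night with and without bafilomycin A, including early readings, and divide each background-subtracted median by its starting value. A stable untreated signal would validate your wash. Meanwhile, rank the clones on their earliest clean readings.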